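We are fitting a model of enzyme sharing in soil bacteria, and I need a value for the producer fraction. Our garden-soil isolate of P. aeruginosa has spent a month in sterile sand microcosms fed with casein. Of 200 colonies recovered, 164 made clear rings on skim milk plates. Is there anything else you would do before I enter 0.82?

Replate all 200 on ammonium-free M9 agar containing 0.5% sodium pyruvate, with 0.5% N-acetyl-L-glutamate providing the nitrogen. After a day at 37°C, provisionally subtract ring formers that barely grow or fail. These are likely rpoS mutants, which clear milk yet exploit their neighbors' aminopeptidase, and they could inflate your value by up to about 0.25.

Support comes only from PAO1, so first check that the plate separates your ancestor from its rpoS mutant. Then verify some retained and some subtracted clones by rpoS sequencing and casein growth, alone and with producers.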